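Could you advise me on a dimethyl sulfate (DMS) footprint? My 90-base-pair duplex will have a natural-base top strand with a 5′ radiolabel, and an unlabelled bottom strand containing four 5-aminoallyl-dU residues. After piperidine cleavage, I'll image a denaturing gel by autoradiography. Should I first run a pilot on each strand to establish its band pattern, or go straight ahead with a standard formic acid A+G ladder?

An artificial base in a base-specific reaction is a fair reason to pause, because anything unexpectedly reactive can add products that masquerade as the usual ones. Aminoallyl-dU gives bands with both formic acid and DMS after piperidine, and these can be miscounted as purines.

But a cut only makes a band if it shortens a labelled strand. Your labelled strand has no aminoallyl-dU, and the gel separates it from its partner, whose fragments are invisible.

So go straight ahead. Make the ladder from your labelled DNA and read it as A+G, read the DMS lanes as G, and keep the treatment light enough that most labelled strands stay whole.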